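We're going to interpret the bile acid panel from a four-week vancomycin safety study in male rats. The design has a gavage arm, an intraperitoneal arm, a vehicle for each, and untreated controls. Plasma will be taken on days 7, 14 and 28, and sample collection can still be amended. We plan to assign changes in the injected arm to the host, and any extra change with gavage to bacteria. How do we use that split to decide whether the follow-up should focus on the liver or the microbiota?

The injected arm is being counted as purely host, with no measurement from its gut. Yet repeated intraperitoneal vancomycin lowers plasma secondary bile acids and hippuric acid in male rats, partly resembling oral dosing. Writing out the contrasts shows why this matters.

1. Fold changes add on a log scale, so for each metabolite calculate y = log10(value / median of untreated controls from the same study and day).

2. Fit treatment and day as fixed effects and animal as random. Let O be gavage minus its vehicle, and I be injection minus its vehicle.

3. In a simple additive model, each contrast has a microbial part M and a host part H, either of which could be zero. Then O = M_oral + H_oral and I = M_inj + H_inj.

4. Your split assumes equal host parts. Granting that, O − I = M_oral − M_inj.

5. This equals the oral microbial effect only if M_inj is zero. If both microbial terms are decreases, the difference understates the bacterial effect, and the missing portion gets blamed on the host.

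The plasma fall does not reveal M_inj. The drug might reach bacteria through bile or might alter liver or kidney handling, and neither explanation has been established. A rise in taurine-conjugated primary bile acids would suggest gut exposure, but the lack of one does not clear the arm. You need evidence from the gut.

6. Collect feces from injected and vehicle rats before dosing and around day 7. Assay vancomycin, ideally with 16S sequencing or fecal bile acids alongside it.

7. If drug appears or bacterial readouts shift, do not set M_inj to zero. Try another route and verify it likewise.

8. If neither happens, provisionally treat I as systemic and recheck on day 28. Then pursue host causes, including liver handling and kidney injury markers.

Amend the collection schedule now. If that proves impossible, report O and I without subtracting, and keep both liver and microbiota in the follow-up.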